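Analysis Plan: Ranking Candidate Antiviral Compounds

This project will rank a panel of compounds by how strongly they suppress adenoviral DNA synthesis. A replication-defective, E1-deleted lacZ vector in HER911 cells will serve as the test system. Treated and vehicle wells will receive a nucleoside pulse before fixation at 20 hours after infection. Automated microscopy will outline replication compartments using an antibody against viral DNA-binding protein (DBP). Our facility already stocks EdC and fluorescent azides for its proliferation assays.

The label will be 5-vinyl-2′-deoxyuridine (VdU). The stocked EdC is unsuitable because it barely marks replicating adenoviral DNA in HER911 cells, so even vehicle wells would appear inhibited. Moving to HEK293 would leave the same problem.

Wells will receive 50 µM VdU for the final four hours. After fixation, quenching, permeabilization and far-red DBP staining, we will add fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS for 4 hours at 37°C. Standard tetrazine dyes will not be accepted as replacements, since they lack the intercalation that accelerates detection.

Screening will begin only after a HER911 pilot shows above-background signal within DBP compartments. That pilot will also titrate VdU and check its effect on infectious yield.

Background will be the compartment intensity in infected wells stained without prior VdU. Relative synthesis will equal (treated intensity − background) / (vehicle intensity − background). We will report the frequency of DBP compartments separately. Compounds that remove the label but preserve compartments will be checked by vector qPCR, because they may only block analog incorporation.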